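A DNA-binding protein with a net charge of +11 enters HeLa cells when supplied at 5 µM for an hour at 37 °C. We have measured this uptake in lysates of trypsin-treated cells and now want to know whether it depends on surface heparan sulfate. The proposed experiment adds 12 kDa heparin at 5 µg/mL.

The lysate contains protein that entered free plus protein that entered in complexes. Expecting heparin to lower the total assumes that the second term is zero.

To see when that can fail, count binding sites. Heparin at c µg/mL and M kDa supplies c/M µM chains. Each binds n proteins, roughly its charge magnitude divided by the protein's: 55/11 = 5. Protein at P µM therefore outnumbers sites when P > nc/M, or equivalently when R = PM/c exceeds n.

Here R is 12. Long chains may then gather protein into large aggregates, and uptake can rise severalfold, probably through their endocytosis. Excess heparin restores inhibition, so start a competition control at R ≤ n/3. This gives c ≥ 3PM/n, or 36 µg/mL.

Counting cannot establish direction, because low doses can also inhibit and labs differ. Run 0, 3, 6, 12, 36 and 100 µg/mL.

The mechanism is inferred, but it makes three predictions to check. An enhancing mixture should contain particles by dynamic light scattering, inhibit at 4 °C relative to cold protein alone, and lose its boost when short, nonaggregating fragments replace the long chains.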